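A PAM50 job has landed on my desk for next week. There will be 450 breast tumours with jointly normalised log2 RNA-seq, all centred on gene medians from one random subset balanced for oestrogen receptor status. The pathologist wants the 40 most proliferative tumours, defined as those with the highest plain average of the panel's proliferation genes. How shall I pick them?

The draw would matter if I were calling subtypes, where a shift in the reference flips tumours nearly tied between centroids. Here I'm ranking a plain average over one fixed set of genes. Each centred score equals the tumour's uncentred average minus the average of those genes' reference medians. That second term is identical for all 450 tumours, so any draw gives exactly the same order.

I'll centre once as usual, average the proliferation genes for each tumour, sort the scores, and give the pathologist the top 40.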